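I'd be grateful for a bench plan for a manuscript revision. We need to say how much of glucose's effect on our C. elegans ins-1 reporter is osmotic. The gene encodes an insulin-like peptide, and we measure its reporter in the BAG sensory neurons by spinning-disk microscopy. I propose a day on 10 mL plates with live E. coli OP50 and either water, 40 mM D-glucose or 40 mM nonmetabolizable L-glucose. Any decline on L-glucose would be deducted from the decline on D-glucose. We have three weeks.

Add sorbitol plates before you deduct anything. In C. elegans, a day on 40 mM L-glucose brings the BAG ins-1 reporter down, as D-glucose does, while equimolar sorbitol, a sugar alcohol, does not. Osmolarity therefore does not explain the decline. Your deduction would remove a nonosmotic response and credit it to osmolarity.

1. Make 1 M stocks of D-glucose, L-glucose and sorbitol. Spread 400 µL of one stock, or of water, on each plate. The solutes will end up at about 40 mM.
2. Allow 24 hours for drying. Seed with OP50 and hold the plates at room temperature for two nights.
3. Distribute mid-fourth-stage larvae among all four conditions at once, and incubate for 24 hours at 20°C.
4. Image every condition in the same session with fixed settings, and repeat with independent batches.
5. Calculate four differences with confidence intervals: each glucose minus water, and each glucose minus sorbitol. The direct comparisons with sorbitol carry your argument, because a nonsignificant difference between sorbitol and water could simply reflect noise.
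6. If sorbitol gives an ambiguous answer, the first thing to try is a chemically unrelated solute at matching osmolarity. Use one for confirmation, too, if all three solutes behave alike in your hands.
7. If you suspect that the lawn is consuming the solutes, try repeating all four conditions on bacteria killed at 65°C for 40 minutes. D-glucose still lowers this reporter in worms fed heat-killed bacteria.

How L-glucose produces the decline remains an open question, and your revision does not depend on answering it. Once it separates from both water and sorbitol, show all four groups in the figure and give D-glucose minus sorbitol as the effect beyond osmolarity.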